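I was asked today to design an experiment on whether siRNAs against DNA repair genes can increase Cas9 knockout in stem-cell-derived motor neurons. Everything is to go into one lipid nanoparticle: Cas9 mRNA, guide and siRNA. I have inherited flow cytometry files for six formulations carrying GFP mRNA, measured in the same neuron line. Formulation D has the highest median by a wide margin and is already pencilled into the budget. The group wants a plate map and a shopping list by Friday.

Every siRNA result will depend on the carrier, so what do I know about D? It delivers one short transcript well. I need it to get a much longer transcript and a small guide working in the same neuron. Changing cargo can reorder formulations, enough that one with several times the fluorescence gives about half the editing. I can't fix that with a saturation curve, which would narrow D's lead but always leave it first. The evidence for such reversals is narrow, so D may still win. I have to measure it.

First, I'll use the flow files only to confirm delivery and look for signs of toxicity. The dimmer formulations stay, and Friday's list will have small quantities only. I want varied compositions, including MC3 with a cationic cholesterol derivative.

Next, I'll load each with Cas9 mRNA and the same chemically modified guide, 1:1 by mass. I'll start at 125 ng total RNA per 20,000 cells in 100 µL and add a lower dose, in case the candidates bunch up at a ceiling. Each condition gets at least three wells.

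I'll sequence the target at about two weeks. Neurons can keep accumulating indels for that long, so harvesting on day three could undercount them.

Then I'll divide each candidate's mean indel fraction by D's, at the same dose and day, and put viability beside each ratio. The leader must repeat with newly made particles and another differentiation before we buy in bulk. If the gap is within batch variation, toxicity and price decide.

Finally, adding siRNA changes the cargo again, so I must retest. That plate needs both a nontargeting siRNA control and particles holding only Cas9 mRNA and guide, all at equal total RNA. An siRNA takes up part of the dose, so it could beat the first control and still be worse than leaving siRNA out.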